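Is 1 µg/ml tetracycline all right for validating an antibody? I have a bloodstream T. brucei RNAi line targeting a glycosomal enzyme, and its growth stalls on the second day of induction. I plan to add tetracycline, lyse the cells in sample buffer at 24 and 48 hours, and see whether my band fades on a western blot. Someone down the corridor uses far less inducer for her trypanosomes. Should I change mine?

Your dose is fine. Tiny doses matter when cells must recover after washout, because leftover inducer could keep RNAi running. For that purpose you would find the lowest fully arresting doxycycline concentration, beginning near 300 pg/ml.

Your cells go from induction into sample buffer, so there is no recovery for carryover to disturb. Use 1 µg/ml tetracycline, grow an uninduced control in medium with tetracycline-free serum, load equal cell equivalents and probe a loading control. Selective fading of the expected band supports the antibody's specificity.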